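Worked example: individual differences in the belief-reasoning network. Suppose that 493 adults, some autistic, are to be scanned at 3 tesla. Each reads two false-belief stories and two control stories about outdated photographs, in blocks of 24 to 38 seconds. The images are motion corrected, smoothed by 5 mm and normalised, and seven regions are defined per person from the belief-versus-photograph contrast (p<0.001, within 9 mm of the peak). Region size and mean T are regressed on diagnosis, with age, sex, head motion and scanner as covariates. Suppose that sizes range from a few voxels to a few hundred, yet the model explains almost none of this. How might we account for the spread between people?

The belief-versus-photograph contrast was developed to locate regions and show average effects, usually with around ten or more stories per condition. Treating its output as a personal trait also requires each individual's estimate to be precise. Here there are only two blocks per condition, roughly two minutes of task data in all.

Noise would need to rival the true differences between people to change the interpretation, and that is likely here. One lapse of attention affects half a condition, and slow drift or breathing can mimic a block response. T depends on residual noise as well as activation, while thresholding turns modest shifts in T into large changes in voxel count. Selecting and measuring voxels in the same data also inflates and compresses mean T. Motion and scanner covariates remove little of this, and 493 participants sharpen group averages without improving anyone's individual map.

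Much of the spread, quite possibly most, is therefore likely to be measurement noise. Stable differences may exist, but the unexplained variance neither demonstrates them nor shows that diagnosis is irrelevant. Their share can only be established by testing reliability, ideally by rescanning a subset with more stories and measuring contrast amplitudes in independently defined regions.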